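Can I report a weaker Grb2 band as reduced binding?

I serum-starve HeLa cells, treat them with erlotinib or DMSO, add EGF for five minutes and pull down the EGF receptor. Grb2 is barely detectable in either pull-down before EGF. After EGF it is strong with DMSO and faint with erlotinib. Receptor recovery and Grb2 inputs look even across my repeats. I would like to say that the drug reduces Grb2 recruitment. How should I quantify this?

Your reading is right, and the ordinary comparison will do.

These experiments need more thought when the proteins are together at rest and the stimulus separates them. A drug that prevents the separation then leaves more complex than vehicle, which is easily mistaken for stronger binding. Your starved cells have almost no complex, and EGF builds it, so there is no release for erlotinib to prevent.

Using unsaturated exposures, subtract background and divide each Grb2 signal by the precipitated receptor signal in that lane. Use a total receptor antibody for the denominator, because the drug changes receptor phosphorylation. Within each experiment, divide the ratio for erlotinib plus EGF by the ratio for DMSO plus EGF. Report that fraction and its spread over at least three independent experiments, with the unstimulated lanes shown alongside.

You can then write that erlotinib reduces EGF-induced association of Grb2 with the receptor. That fits its known action, since inhibiting the kinase leaves fewer phosphotyrosines for adaptors to dock on.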